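When does a positive signal stop identifying anything? The surface marker O4 normally identifies oligodendrocytes, the cells that insulate brain axons. Yet rat fat-derived cells given the factor Sox10 acquire it without fully converting, so counting stained cells overstates the success of reprogramming.

Similarly, PCR primers regarded as specific for the diatom Pseudo-nitzschia amplify another genus in Arctic seawater, and counting every product adds a false species. In each case, unfamiliar material contains something else that passes the test.

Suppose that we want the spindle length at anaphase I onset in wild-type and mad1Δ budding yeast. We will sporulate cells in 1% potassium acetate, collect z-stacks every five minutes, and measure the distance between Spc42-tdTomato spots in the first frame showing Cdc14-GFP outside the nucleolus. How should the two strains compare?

Here too, one test admits objects to a category in altered material, and anything else that passes will contaminate the average. Release corresponds to O4, and cells short of anaphase to the unconverted cells. Their spindles may barely have formed, so expect the mutant to look too short, suggesting a spindle defect at anaphase that it need not have.

That direction comes from observation, and the mechanism is unknown: mad1Δ and mad2Δ cells, but not mad3Δ, frequently release Cdc14 before metaphase I kinetochore splitting. Replace Cdc14-GFP with Rec8-GFP, and measure at the first abrupt, sustained loss of bulk signal, ignoring the pericentromeric remnant. If timing is also wanted, label kinetochores and report the lengthened interval from prophase exit to splitting apart from the shortened metaphase.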